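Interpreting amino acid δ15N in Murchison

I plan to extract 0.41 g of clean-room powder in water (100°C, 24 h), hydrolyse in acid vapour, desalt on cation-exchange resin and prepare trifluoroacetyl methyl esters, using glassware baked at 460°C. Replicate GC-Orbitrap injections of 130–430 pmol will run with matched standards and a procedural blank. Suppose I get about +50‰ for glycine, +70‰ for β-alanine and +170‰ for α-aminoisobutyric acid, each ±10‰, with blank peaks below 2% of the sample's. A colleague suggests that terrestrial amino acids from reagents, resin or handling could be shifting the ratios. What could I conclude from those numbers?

Let's put your colleague's suggestion on the board as a mass balance. Terrestrial amino acids mostly lie between about −10 and +20‰, so we'll set the contaminant at zero. A 2% contribution then lowers glycine by roughly 1‰, β-alanine by 1.4‰ and α-aminoisobutyric acid (AIB) by 3.4‰, all well inside ±10‰. The blank passes through the same reagents, resin and handling, so those sources are too small to matter. They also push the wrong way to create the enrichment.

What the blank cannot see is material the stone picked up before it reached us. Glycine is the most vulnerable because it is common in biology. But to drag it from +170‰ to +50‰, we would need about 70% of it to be terrestrial, and we would need about 60% contamination for β-alanine, which is not a protein amino acid. That is implausible for carefully curated material. A smaller glycine contribution is possible, and the D/L ratio of alanine on a chiral column would help bound it.

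Could we fractionate the nitrogen ourselves? Derivatisation adds none, and matched standards largely cancel reaction and instrument bias. Ion exchange can separate isotopes across an elution band, but collecting the whole band leaves little effect. We would need severe, selective losses to manufacture a gap of 100‰.

So we can conclude that all three compounds are enriched in nitrogen-15 beyond ordinary terrestrial values, supporting an extraterrestrial origin, and that laboratory contamination does not explain the pattern. AIB exceeds the others by 100–120‰, against an uncertainty of about 14‰ on each difference, whereas the 20‰ between glycine and β-alanine is not resolved. These values describe the free amino acids plus those released by hydrolysis. They suggest that AIB had a different nitrogen source or formation history, though they cannot identify the pathway alone.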